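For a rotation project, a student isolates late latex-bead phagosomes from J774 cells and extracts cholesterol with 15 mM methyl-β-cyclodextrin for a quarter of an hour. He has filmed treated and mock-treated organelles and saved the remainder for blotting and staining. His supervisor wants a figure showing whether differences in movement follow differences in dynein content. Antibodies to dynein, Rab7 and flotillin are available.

The customary figure would show dynein divided by Rab7 or flotillin, but extraction removes those markers too.

**1. What would that figure imply?**

It would suggest twice as much motor. Dynein tends to stay put while about half of each marker departs, giving 1/0.5 = 2. Not every lab finds this pattern, so he must test it himself.

**2. How should he measure dynein content?**

He should convert each suspension's optical density at 600 nm to bead concentration with a standard curve and load equal bead numbers. He should then plot treated over mock intensity for each protein, using bands in the linear range and ideally several doses.

**3. If fewer organelles move, must some dynein have left?**

No. Motors can remain bound yet lose the clustering that helps them pull together. He should record confocal dynein profiles around 20 or more coded phagosomes per group. Flatter profiles with the same average point to dispersal. Since cyclodextrin also removes Rab7, this experiment alone cannot tell him which change impairs movement.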